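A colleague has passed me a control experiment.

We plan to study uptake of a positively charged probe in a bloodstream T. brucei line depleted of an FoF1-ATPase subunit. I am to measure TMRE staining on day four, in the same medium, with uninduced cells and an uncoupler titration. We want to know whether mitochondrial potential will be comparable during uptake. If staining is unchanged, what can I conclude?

My first thought is that a steady output can hide a depleted source, because a fraction may do the whole job. These cells can lose over 90% of a subunit with no change in TMRE. To establish whether the enzyme was impaired, I'd restrict its ATP supply with carboxyatractyloside.

But we're asking about the potential itself. Much of the enzyme may well be gone, and the probe will feel the same voltage however few complexes maintain it.

I'll stain as planned. If the two cultures match and the uncoupler gives its graded fall, I'll report comparable potential under those conditions, and uptake work can proceed.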